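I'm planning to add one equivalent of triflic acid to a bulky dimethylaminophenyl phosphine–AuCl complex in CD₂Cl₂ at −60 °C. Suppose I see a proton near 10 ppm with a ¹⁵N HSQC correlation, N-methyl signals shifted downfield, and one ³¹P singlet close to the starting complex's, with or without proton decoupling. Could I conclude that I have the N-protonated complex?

**Best answer**

Acidifying a ligand on a coinage-metal chloride raises the question of whether the metal stays. It can be lost when it exchanges readily and precipitation draws it away. That happens with silver: even cold triflic acid gives AgCl and phosphonium salt. There you need cold HCl, which probably holds the metal as P–AgCl₂⁻, and a ³¹P singlet would be bad news.

Your metal, though, is gold. It holds phosphines much more firmly, and acids with weakly coordinating anions can protonate such complexes intact. A singlet is also just what bound gold gives, because its quadrupolar nucleus normally produces no resolved splitting.

So yes, the ordinary reading would stand. The HSQC would place the proton on nitrogen, and the barely moved phosphorus signal would show coordination retained. Go ahead with triflic acid, and report those spectra as the ammonium triflate of the gold complex.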